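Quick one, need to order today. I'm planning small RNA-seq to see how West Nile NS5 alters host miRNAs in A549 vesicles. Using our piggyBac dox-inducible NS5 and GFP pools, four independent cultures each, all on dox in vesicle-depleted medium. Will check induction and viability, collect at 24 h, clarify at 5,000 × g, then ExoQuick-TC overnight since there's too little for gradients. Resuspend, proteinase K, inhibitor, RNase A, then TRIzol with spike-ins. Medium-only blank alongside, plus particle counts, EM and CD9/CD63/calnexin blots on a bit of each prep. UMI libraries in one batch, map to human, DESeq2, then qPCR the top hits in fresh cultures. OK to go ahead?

Sequencing will count any small RNA that survives your preparation, whether or not it came from a vesicle. ExoQuick also precipitates protein complexes, including Argonaute-bound miRNAs, so my main worry is that NS5 could make cells leakier and mimic a change in vesicle cargo. Your digestion order addresses this: proteinase K strips protein protection, the inhibitor stops it from destroying the RNase, and RNase A removes the exposed RNA. RNase alone would have left that problem open.

Dying cells could still shed membrane-wrapped RNA that survives both enzymes, and 5,000 × g will leave some larger vesicles behind. However, collection at 24 hours limits that opportunity, and viability, calnexin and EM should reveal substantial debris. You are also asking about vesicles generally, so you do not need to prove that they are exosomes.

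What would appear without any cell-derived vesicles? Depleted medium can retain bovine miRNAs, many identical to human ones, so mapping would not remove them. Your medium-only blank shows that background, along with reagent contamination. Doxycycline can alter cell metabolism, but both arms receive it, and GFP provides a reasonable comparison for induced expression. Using pools reduces the chance that one insertion site drives the result.

NS5 might also change how many vesicles are released. DESeq2 will mainly describe relative composition, while spike-ins and particle counts help expose an overall shift, although counts from precipitated material are approximate. UMIs limit amplification distortion at low input, ligation bias should be similar between arms for a given miRNA, and fresh-culture qPCR checks the hits by another method.

I would go ahead and order as planned. Some risk of co-precipitated material remains, but I am fairly confident that this design can identify NS5-associated changes in protected miRNAs in your vesicle-enriched fraction.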